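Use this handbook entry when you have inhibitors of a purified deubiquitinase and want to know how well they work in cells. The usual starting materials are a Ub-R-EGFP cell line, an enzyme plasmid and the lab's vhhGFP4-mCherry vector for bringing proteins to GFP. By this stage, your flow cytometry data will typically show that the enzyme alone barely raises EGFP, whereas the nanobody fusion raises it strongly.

1. Change the nanobody's arginine just before the conserved framework 2 tryptophan to glutamine (R35Q). The original binds so tightly that even an inhibited enzyme fusion can keep the reporter bright. The mutation removes most of this background at the cost of roughly half the active rescue.

2. Build active, catalytically dead and enzyme-free versions. The dead fusion reveals the true background, which nanobody alone understates.

3. Compare their EGFP at matching mCherry levels, because unequal expression can masquerade as unequal activity. Do this for every construct, as experience covers only truncated USP7 and USP28 in 293T cells.

4. If the dead version still glows strongly, try E103Q instead. Do not stack the mutations, because the enzyme then behaves as though untethered.

5. Apply a validated inhibitor. Falling EGFP confirms that the assay can detect loss of catalysis.

6. Dose stable pools for 16–24 hours, divide EGFP by the untreated value, and fit an IC50. Run a second tethered deubiquitinase alongside, since nonspecific compounds can also dim the reporter.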